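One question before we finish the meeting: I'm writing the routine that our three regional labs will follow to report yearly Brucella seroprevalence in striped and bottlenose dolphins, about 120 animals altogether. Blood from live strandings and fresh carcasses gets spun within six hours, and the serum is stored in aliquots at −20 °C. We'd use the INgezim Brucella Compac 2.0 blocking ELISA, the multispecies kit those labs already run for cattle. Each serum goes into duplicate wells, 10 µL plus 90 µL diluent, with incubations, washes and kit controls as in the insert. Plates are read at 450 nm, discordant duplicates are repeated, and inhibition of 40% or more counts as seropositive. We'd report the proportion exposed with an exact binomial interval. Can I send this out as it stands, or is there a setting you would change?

We should start with whether a cattle kit can see dolphin antibodies at all. In a blocking ELISA, they only have to cover the Brucella lipopolysaccharide and keep the labeled monoclonal off it, so we need no reagent that recognizes dolphin immunoglobulin. Brucella ceti has smooth lipopolysaccharide with shared epitopes, so the antigen is reasonable too. Prompt spinning, fresh carcasses and frozen aliquots give us little reason to fear antibody decay.

Now we put that antibody in the well, diluted tenfold. It has to occupy enough sites, and hold them through the remaining steps, to cut the monoclonal's signal by 40%. That depends on its concentration, its avidity and how closely its target overlaps the monoclonal's. The dilution and cutoff were set for livestock, and marine strains can differ in their O-chain epitopes. An exposed dolphin with modest or poorly matched antibodies could therefore block only partly and be called negative. The multispecies label tells us that the format transfers, but does not establish that 1:10 supplies enough dolphin antibody.

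Would our routine notice? The kit controls would pass, the duplicates would agree, and all three labs would share the same bias. The binomial interval covers only sampling error. We therefore have a real risk of undercounting, although we cannot say that it will happen. Simply adding more serum is not automatically safe either, since concentrated carcass serum may block nonspecifically.

So the setting we should reopen is the serum dilution. Before sending the routine out, let us have one lab run known positive dolphin sera, ideally confirmed by culture or PCR and including weak reactors, alongside credible negatives at 1:2, 1:5, 1:10 and 1:20. We then specify the dilution that separates them best, confirming that 40% falls between the groups. I am confident that this comparison is warranted, though unsure which dilution will win.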